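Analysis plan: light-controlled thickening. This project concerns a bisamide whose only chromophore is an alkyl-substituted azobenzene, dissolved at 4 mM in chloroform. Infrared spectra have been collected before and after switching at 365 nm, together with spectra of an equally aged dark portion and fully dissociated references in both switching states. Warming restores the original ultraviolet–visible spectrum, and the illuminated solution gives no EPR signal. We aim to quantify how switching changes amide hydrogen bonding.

The usual first choice is to count free N–H loss as bonding, and we will do so. That gives only an upper bound when photo-oxidation creates radical cations that perturb neighbouring molecules, as with triarylamines in chloroform. Our compound simply isomerises and shows no radicals.

We will calculate α = 1 − A/(cℓε), where A is the free N–H area, c the total concentration, ℓ the path length and ε the matching reference's integrated molar absorptivity. Both fractions, and the change relative to the dark portion, will be reported as ordinary estimates.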